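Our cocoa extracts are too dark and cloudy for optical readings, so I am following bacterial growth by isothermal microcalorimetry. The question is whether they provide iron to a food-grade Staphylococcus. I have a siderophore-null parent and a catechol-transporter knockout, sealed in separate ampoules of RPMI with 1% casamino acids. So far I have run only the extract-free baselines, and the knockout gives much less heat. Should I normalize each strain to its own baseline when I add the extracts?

Heat curves arise from metabolism, so in an iron-limited ampoule they respond to any iron that lets the cells multiply. Some of that iron may arrive on catechol-like compounds in commercial casamino acids. Your parent could be using these while the knockout cannot, even though you added no carrier. Normalizing would not help, because a parent that already has enough iron has little response left to give. I suggest this plan.

1. Examine the baseline first. Run washed cells of each strain in RPMI with and without casamino acids, each with and without about 20 µM FeCl₃. Keep inoculum and headspace constant, and integrate heat over a fixed window before oxygen becomes limiting.

2. Look for a parent advantage that the supplement creates and iron erases, and confirm it by complementing the knockout. A deficit that remains with iron points to some other defect. The active compound has not been pinned down, and its frequency among suppliers is unknown, so this is how you learn about your own stock.

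3. Drop the hydrolysate if you can. Should plain RPMI give too little growth even with iron, add filter-sterilized purified amino acids that cover all auxotrophies, using just enough for good iron-replete growth. Repeat the baseline checks on this mixture.

4. If you cannot drop it, stay with a single lot and withhold iron with heat-inactivated horse serum. Try 0.05–0.2%, seeking a level that stops the unaided parent yet allows rescue by 50–200 µM norepinephrine. Titrate again whenever the lot or organism changes.

5. Proceed when both strains give little heat without ligand, both grow with excess iron, and only the parent responds to the known catechol.

6. Subtract matching sterile blanks, since extracts can release heat as they oxidize. For each strain, calculate corrected heat with extract minus corrected heat without it. Assign the gain to the transporter if it diminishes in the knockout and reappears in the complemented strain.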